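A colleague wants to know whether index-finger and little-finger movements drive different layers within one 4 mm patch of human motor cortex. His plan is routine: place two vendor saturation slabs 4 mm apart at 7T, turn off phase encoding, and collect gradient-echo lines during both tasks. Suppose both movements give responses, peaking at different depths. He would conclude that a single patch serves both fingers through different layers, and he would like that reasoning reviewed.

Define this line with four custom saturation bands and measure its profile before comparing fingers. In humans at 7T, two vendor slabs leave a line wider than their gap. A +4 mm gap gives about 7–9 mm on some set-ups, and others need overlap to get that narrow. Responses from neighbouring patches would be summed and appear to share one location.

Stepping down from a positive gap is the usual adjustment, but it sacrifices signal within the line. Informal scanner experience suggests that much is gone by 4 mm.

He should program Shinnar–Le Roux pulses for two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°) and two outer bands (120 mm thick, time-bandwidth product 2.7, 3.8 ms, 120°). These give about 4 mm in motor cortex on a Siemens Terra and are a starting point elsewhere. SAR roughly triples.

Using phase-encoded FLASH with and without saturation, he should measure width, leakage and centre signal, and check fat and SAR. He should then run both tasks with the bands adjusted to fit the patch.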